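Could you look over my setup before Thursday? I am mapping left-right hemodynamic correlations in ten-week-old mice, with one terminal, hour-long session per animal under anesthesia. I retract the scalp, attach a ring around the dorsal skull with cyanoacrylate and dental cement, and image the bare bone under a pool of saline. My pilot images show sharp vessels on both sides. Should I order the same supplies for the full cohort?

Yes, order the same supplies. Adhesive choice becomes an optical problem when the skull is coated to make a lasting window. Cyanoacrylate and methacrylate set by themselves and can seal in flaws, each hiding a patch of cortex and invalidating its correlation with the opposite side. For those windows I would use NOA61 beneath a coverslip on untreated bone, clearing out bubbles before hardening it with UV.

Your camera looks through saline and bare bone. The glue merely holds the ring, so flaws inside it cannot hide any cortex.

Attach the ring to dry bone as usual, keep glue out of the opening, and let it set before adding saline. Keep the skull submerged throughout the hour, because drying bone turns cloudy. Take vessel images at the beginning and end to confirm that visibility held, then mask the rim and calculate your correlations.

If you later move to weeks of imaging, try NOA61 in a few animals and track its clarity yourself, since labs have had uneven success with it.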